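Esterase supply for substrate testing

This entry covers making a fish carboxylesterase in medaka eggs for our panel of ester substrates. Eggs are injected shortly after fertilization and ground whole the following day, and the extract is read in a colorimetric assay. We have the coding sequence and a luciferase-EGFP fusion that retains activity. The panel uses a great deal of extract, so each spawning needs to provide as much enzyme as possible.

1. Clone the fusion into an ef1αA Ds plasmid for yolk injection. This pairing matters most. Customary cytoplasmic injection sacrifices about two thirds of the attainable activity, because whole-egg extracts also recover protein made outside the embryo. Neither β-actin plasmid nor capped mRNA offers a comparable gain.
2. Combine 10 ng/µL plasmid and 100 ng/µL Ac transposase mRNA. Doubling the DNA only kills more eggs.
3. Place 2–4 nL inside the yolk at the one-cell stage. Orientation is unnecessary because the cell is not the target.
4. Inject a quarter extra, since only about two thirds survive.
5. Harvest after one day at 28°C, because activity then falls. Nearly all survivors should fluoresce, chiefly in the yolk.
6. Grind 40 positive eggs, with their yolk, per 50 µL of buffer. Clear the extract and subtract the activity of uninjected eggs, which contain native esterases.
7. On first use, compare both sites by esterase activity per unit of protein. The advantage is established only for one reporter in one strain, and counting green eggs will not reveal it.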